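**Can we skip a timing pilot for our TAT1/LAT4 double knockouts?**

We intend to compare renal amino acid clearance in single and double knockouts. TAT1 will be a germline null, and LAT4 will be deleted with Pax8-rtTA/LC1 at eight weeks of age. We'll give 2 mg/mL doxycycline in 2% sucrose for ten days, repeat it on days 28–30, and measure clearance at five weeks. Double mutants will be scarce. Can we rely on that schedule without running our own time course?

Yes. Your inducible target is LAT4, and with that driver and starting age this schedule removes about 90% of its cortical protein. It is also the one to use when you can't spare animals for advance testing. The risky shortcut would be trusting qPCR at two weeks, when the transcript has all but disappeared and some two thirds of the protein remains. The inherited TAT1 deletion needs no waiting period. Dose your controls identically, keep the booster, measure clearance at week five, and blot cortex from those same animals to document depletion.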